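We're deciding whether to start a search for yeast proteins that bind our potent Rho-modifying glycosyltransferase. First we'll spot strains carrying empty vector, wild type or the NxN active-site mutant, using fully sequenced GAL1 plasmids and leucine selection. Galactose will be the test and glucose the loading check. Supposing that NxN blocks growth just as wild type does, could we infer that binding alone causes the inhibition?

The obvious fear is that the mutant plasmid is really wild type, but sequencing excludes that. What remains untested is whether a small edit removes a whole function. Such edits often only reduce it, and the remainder gets credited to something else. When the usual cleavage site of the secreted protein GDF15 is mutated, one cell line still releases mature-sized product, possibly by cutting nearby, so its effects could be misassigned to the uncut precursor.

The chemistry differs here, but the inference is equally vulnerable. Massive production of a barely active NxN enzyme could modify enough Rho to halt growth, sending you after a binding mechanism that doesn't exist.

A tie on galactose cannot establish that catalysis is irrelevant. Glucose may separate the strains, because wild type can inhibit there, probably through incomplete repression, while NxN grows. Spot fivefold dilutions from independent transformants at OD600 1.0, and compare them on glucose first. A defect confined to wild type supports a catalytic mechanism and shouldn't be dismissed as underloading. Before starting the search, add a second active-site mutation. If that restores growth on galactose at similar protein levels, it would implicate residual catalysis in NxN.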